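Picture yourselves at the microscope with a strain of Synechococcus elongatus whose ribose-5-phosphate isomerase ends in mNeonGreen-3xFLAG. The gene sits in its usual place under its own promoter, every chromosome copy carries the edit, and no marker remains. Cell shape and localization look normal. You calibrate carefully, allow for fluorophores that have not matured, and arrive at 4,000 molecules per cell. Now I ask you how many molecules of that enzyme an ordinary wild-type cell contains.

Divide your count by the fraction of the normal abundance that remains after tagging. For this C-terminal tag in this organism, start with one half. Your answer is therefore about 8,000.

Many of you wanted to say 4,000, give or take, as though the tag were equally likely to push the level up or down. Expect it to push down, even with a clean edit and an enzyme central to metabolism. A better microscope will not help, because the cell really contains fewer molecules. Degradation of the fusion might be why, but that is unproven.

Now, one half is a rule of thumb with little evidence behind it, and this particular enzyme might be unaffected. To find out, grow tagged and wild-type cultures in parallel, about four of each. Compare their shared native peptides by mass spectrometry, normalize to the bulk proteome, and divide by that ratio instead. Measure again for any other organism, tag or terminus, and never use the shortcut on a Sec-exported protein or a visibly misbehaving fusion.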